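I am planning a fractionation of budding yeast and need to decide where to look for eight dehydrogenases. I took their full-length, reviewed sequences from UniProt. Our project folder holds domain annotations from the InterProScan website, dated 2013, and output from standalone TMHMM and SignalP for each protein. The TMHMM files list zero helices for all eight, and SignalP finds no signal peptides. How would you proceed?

Treat all eight as predicted soluble. Exact UniProt matches could lose their transmembrane annotations on the InterProScan website around 2013, reportedly through a licensing restriction, and that matters when the website is your only source for a negative. Your negatives come from standalone TMHMM, which calculates from each sequence it receives and has explicitly reported zero helices. There is nothing to rerun.

Prepare your lysate, separate supernatant and membranes as usual, and look first in the supernatant. Include the pellet and a marker for each fraction, as in any fractionation.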